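It is easy to assume that a cultured cell glowing from one of four premixed plasmids expresses all four. Many such cells don't, for unknown reasons, so counting them all understates the output of a fully expressing cell.

Likewise, a dark fibroblast from a recently injured mouse heart seems inactive. Yet the reporter for the activation protein αSMA misses most activated cells at that stage, probably through delay. In each case, an indirect sign vouches for cells that nobody has examined.

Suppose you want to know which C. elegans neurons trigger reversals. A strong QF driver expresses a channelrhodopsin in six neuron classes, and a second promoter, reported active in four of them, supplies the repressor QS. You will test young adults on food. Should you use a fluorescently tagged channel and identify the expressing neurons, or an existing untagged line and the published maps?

The second option infers each cell's state from a proxy, which conceals uneven coverage. The map promises repression much as one plasmid promises the others, though no common mechanism is implied. If some of the four classes escape, reversals may persist and you would wrongly dismiss those neurons.

Escape is only a suspicion in these worms, but in flies a repressor can subtract less than its promoter suggests. One Cry-GAL80 copy blocks DvPdf-GAL4 in two evening clock neurons yet spares the PDF-positive small ventrolateral neurons, which also contain CRY. Take the tagged route.

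1. Image young adults with and without QS, identifying neurons by an independent marker.
2. Score cell bodies and processes, especially where the driver is brightest.
3. If cells escape, try more QS or another promoter, and image again.
4. Interpret reversals using the observed pattern.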